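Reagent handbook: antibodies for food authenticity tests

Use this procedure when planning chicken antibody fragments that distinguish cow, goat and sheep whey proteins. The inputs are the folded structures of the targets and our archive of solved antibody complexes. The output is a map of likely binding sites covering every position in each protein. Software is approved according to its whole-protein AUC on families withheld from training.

1. Put every residue more than 4 Å from antibody into the background, however deeply buried. Whole-protein AUC rewards the compositional difference between surface and core, which an exposed-only background largely erases.
2. Treat the remainder as epitope and calculate log(epitope frequency/background frequency) per amino acid, adding pseudocounts to stabilise rare types.
3. Total these values within roughly 22 Å of each position, favouring nearer neighbours, to capture regional composition.
4. Add exposure with a tuned weight, but treat it as a small supplement, because it cannot fully replace signal lost through filtering.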